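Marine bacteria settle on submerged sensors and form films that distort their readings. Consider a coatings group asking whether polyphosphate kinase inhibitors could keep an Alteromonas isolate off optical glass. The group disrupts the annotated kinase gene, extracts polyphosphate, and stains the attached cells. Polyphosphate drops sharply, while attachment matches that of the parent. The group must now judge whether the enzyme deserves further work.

Such a result shows only that the disrupted copy feeds the bulk pool. A paralog making little product may still govern attachment. In Acinetobacter baumannii, for instance, PPK1B sustains polyphosphate levels, while the less active PPK1A supports biofilm.

Begin by searching the isolate's genome by protein similarity, including other families that make polyphosphate. If only one enzyme performs the reaction, the concern recedes. Otherwise, measure product and attachment in a mutant of each copy, retaining those with normal product. Combine mutations if none acts alone, and match phase variant and passage history.

Next, give every strain vehicle or an inhibitor verified against each purified isoform, at a dose that spares growth. Fit attachment = genotype + treatment + genotype × treatment by ANOVA, with Tukey comparisons. The responsible mutant should match the treated parent and decline no further, despite being above the assay's floor. Confirm it by complementation.

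Duplicate PPK1s appear rare, phenotypes elsewhere usually follow polyphosphate, and laboratories report mixed results. Test the pattern in your isolate before relying on it.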